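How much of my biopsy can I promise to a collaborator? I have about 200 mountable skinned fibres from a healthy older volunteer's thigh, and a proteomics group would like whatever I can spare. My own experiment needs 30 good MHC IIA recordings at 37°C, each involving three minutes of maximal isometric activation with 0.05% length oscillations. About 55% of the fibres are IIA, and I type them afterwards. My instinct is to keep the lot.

Good recordings come from fibres that hold their tension, and fast fibres' notorious failure when warm seems largely a matter of protocol. Secure the ends by glutaraldehyde fixation, do an initial activation at 15°C, and keep your oscillations tiny. Then roughly 95% should pass at 37°C, much like slow fibres. You need about 30/(0.55 × 0.95), or 58 fibres, and 62 covers 12% exclusions. Even with spares for breakage, you can probably offer half. This yield is not well confirmed across laboratories, so check that your first batch keeps at least 90% of its tension before shipping anything.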